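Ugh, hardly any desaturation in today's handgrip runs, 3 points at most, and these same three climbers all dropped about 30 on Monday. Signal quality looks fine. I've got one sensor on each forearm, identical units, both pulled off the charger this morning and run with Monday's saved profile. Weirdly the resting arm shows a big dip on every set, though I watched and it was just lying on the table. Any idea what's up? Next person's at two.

The two sensors are almost certainly swapped. They look identical, and Monday's profile will have each unit assigned to a particular arm, so if they came off the charger the other way round, the working arm gets recorded as "resting". That explains both the missing drop and the big dip on every set.

You can sort it in about five minutes before two o'clock:

1. Open the live display and lift or tap the sensor you've been putting on the gripping arm. If the "resting" trace jumps, that confirms it. If they're already off and mixed up, wear one on each forearm and squeeze hard with one hand for 20 to 30 seconds to see which unit feeds which trace.

2. Check the device IDs against the profile, then either swap the sensors or change the assignment. Doing both puts you back where you started.

3. Label each unit with tape, and write its ID and arm on the session sheet.

4. Have each person give a brief test squeeze, then let the signal settle for a couple of minutes before baseline.

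This morning's runs should be recoverable without retesting. Check for each climber that the "resting" dip starts with the grip, recovers on release and is somewhere near Monday's 30 points. If so, keep the original files, relabel the channels in a copy and note the correction. Check any arm-specific settings too, such as fat thickness or calibration ranges, and reprocess if they were applied to the wrong side. A wobble of 3 points is normal for the arm that was really resting.

If the units turn out to be correctly assigned, check whether the plot or export has its columns reversed, or whether today's protocol uses the opposite hand from Monday's. Should you run out of time, record both channels anyway, with a marked squeeze of the working hand at the start so you can identify them afterwards.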